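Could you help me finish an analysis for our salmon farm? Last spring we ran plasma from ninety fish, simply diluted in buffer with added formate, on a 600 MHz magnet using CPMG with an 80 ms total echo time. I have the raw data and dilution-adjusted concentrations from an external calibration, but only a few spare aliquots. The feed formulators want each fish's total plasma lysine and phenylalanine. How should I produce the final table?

Normally you would tabulate those concentrations directly, but CPMG hides protein-bound signal, potentially half your lysine. Rapid binding widens peaks correspondingly, which lets you estimate the loss.

Record protein-free standards containing formate, matching your buffer, temperature and apodization. Deconvolve the multiplets and find how much wider each line is in each fish than in the standard, in Hz at half height. Subtract formate's increase, which reflects shimming. Multiply the concentration by about 1 + 0.567 times what remains, so 0.8 Hz means multiplying by 1.45.

The coefficient comes from one spectrometer, so methanol-extract your spare aliquots to check it for salmon.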